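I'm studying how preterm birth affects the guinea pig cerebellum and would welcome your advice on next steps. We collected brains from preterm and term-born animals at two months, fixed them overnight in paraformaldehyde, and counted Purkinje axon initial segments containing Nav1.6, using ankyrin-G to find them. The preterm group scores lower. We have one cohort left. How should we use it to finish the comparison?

Use it to test whether the gap survives better detection. Paraformaldehyde and weak antibodies can produce false negatives unevenly, so repeating your protocol cannot establish even a partial reduction. Perfuse and postfix with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0. Optimise the antibody on term-born tissue, aiming for almost universal labelling. Ankyrin-G is too abundant among granule cells for easy identification, so report each animal's percentage of Kv1.2-positive pinceaux enclosing a Nav1.6-positive segment. This approach comes from mice, so first check that both your groups show clear pinceaux.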